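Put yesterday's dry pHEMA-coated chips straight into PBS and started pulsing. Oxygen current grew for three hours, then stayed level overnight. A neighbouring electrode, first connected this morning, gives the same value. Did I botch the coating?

Probably not. Dry pHEMA passes more oxygen as it takes up water, so a rise over a few hours followed by a plateau is what you'd expect. The neighbouring electrode soaked just as long without being pulsed and reads the same, which points to hydration and suggests a consistent coating.

To get on with using them:

1. Soak new chips in PBS overnight, then pulse until the reading settles.
2. Calibrate in air- and nitrogen-sparged PBS at your working temperature and pulse timing. A low zero and a repeatable air value confirm they work.
3. Store them wet, since repeated drying and swelling can lift the film.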